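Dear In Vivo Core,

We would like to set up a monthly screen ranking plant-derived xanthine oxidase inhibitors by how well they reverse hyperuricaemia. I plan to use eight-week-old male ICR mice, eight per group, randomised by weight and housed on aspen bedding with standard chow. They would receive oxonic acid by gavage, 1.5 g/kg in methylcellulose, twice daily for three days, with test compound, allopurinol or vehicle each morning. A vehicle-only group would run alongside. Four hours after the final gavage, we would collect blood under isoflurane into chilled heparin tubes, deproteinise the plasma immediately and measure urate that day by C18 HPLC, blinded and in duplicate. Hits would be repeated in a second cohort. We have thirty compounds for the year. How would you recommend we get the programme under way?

Ranking inhibitors requires a wide, steady gap in urate between induced and normal animals, so I am starting with whether this regimen will provide one. Oxonate models were largely established in rats, and sustained elevation depends on keeping enough competitive inhibitor around to restrain uricase. Mice have very active hepatic uricase and generally clear small molecules faster. Once oxonate levels fall, the accumulated urate can disappear quickly, so three days of dosing need not build a lasting rise.

That makes the four-hour sample my main concern. As a rough estimate, I would expect urate to peak one or two hours after dosing. The large oral dose might prolong absorption, but I cannot assume that it does. If urate is nearly normal by collection, there is little hyperuricaemia to reverse. Allopurinol could still look convincing by pushing urate below baseline, while weaker plant compounds become indistinguishable. The vehicle-only group would expose this, but only after a full screening cohort had been spent.

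Mouse blood can also generate urate after collection, which would inflate the readings. Chilled tubes and immediate plasma processing deal with that reasonably well. Brief isoflurane exposure is shared by all groups, and HPLC avoids the interference that plant antioxidants cause in peroxidase-based urate assays. I see no reason to change those steps, the chow or the bedding.

I think there is a substantial risk of too little elevation at four hours, although I am unsure whether the model would fail outright, since results vary between laboratories and some do obtain a rise with oral oxonate alone. My one precaution is to run a small pilot before booking the monthly programme. I would compare vehicle, oxonate and oxonate plus allopurinol under your exact regimen, sampling at about one, two and four hours after the last gavage. Start screening only at a time when the rise clearly exceeds the scatter between animals and leaves room to resolve partial inhibition. If no time meets that test, the induction needs reworking before any of the thirty compounds are used.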